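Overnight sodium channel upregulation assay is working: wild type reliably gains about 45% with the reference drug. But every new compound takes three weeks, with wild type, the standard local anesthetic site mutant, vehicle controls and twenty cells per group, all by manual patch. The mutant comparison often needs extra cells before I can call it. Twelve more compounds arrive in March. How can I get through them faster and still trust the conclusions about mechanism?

Screen on wild type first, save the mutant for compounds that work, and check that it's the right mutant. If yours is F1760A in Nav1.5, or its equivalent, make Y1767A now. F1760 dominates acute block, but mexiletine's overnight increase can survive F1760A and appears to need Y1767, possibly because the drug binds differently during trafficking. A mutant that still responds could explain your hard calls. Other drugs and isoforms may differ, so try both with your reference drug, checking expression and gating.

The comparison is also slow because it's a difference between two differences: with a 45% effect and typical scatter in current density, twenty cells per group is often too few.

The biggest gain in speed would come from moving the overnight measurement into plates. Before March, make stable pools of wild type and both mutants with an extracellular HA or HiBiT tag, and check that the channels work and the reference drug's effect matches your patch data. All twelve compounds can then be run at six to eight concentrations on three separate days in two or three weeks. Include vehicle, reference drug and a viability readout each time.

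That also strengthens the mechanism. A local anesthetic site mutation usually weakens binding without abolishing it, and by different amounts for different compounds, so a high concentration may upregulate mutant and wild type alike. Measure acute block of each hit on each construct at matched inactivation, which takes only about five cells each because every cell is its own control. If block and upregulation shift together, that supports a shared site. Losing upregulation in Y1767A supports binding there even if block barely shifts, though altered folding could do the same. Suspect another mechanism if upregulation is unchanged in both mutants despite weaker block. If neither effect shifts, the mutants can't answer the question for that compound. Then confirm the best two or three by your full patch assay.

If tagging fails, borrow time on an automated patch system, or stay manual with stable lines and a short protocol measuring only peak current and capacitance after a fixed washout. Test three or four compounds against a shared same-day vehicle group about twice the size of each treatment group, and take one representative per chemical series into the mutant that best removes the reference drug's effect.

Either way, set sample sizes from your existing variance, since adding cells until you can call it inflates false positives. Record blind, and test the construct-by-treatment interaction on log current density, with culture batch included.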